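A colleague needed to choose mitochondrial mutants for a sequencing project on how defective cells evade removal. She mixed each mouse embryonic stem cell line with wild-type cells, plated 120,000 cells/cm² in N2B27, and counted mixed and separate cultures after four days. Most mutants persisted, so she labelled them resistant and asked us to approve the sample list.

The list is premature, because dense plating can make ordinary losers look resistant. Their removal requires extracellular proline to silence a protective stress response, and crowded wells probably use it up. Before sequencing, she should repeat the assay near 20,000 total cells/cm², feeding daily with 0.2 mM proline medium. Since other groups report mixed outcomes, she should also check half and double that density. Only lines for which 1 − (fold expansion with wild type / fold expansion alone) stays near zero in healthy, sparse cultures belong on the list.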